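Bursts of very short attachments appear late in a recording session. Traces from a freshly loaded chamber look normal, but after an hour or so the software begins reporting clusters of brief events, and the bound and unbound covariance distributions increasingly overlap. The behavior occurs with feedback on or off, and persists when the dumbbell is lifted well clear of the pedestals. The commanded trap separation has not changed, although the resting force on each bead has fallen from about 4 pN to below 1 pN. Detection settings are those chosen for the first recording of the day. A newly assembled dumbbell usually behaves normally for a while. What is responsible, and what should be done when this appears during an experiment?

The dumbbell has lost pretension, and the bursts are false detections. Slack actin couples the beads poorly, so unbound covariance falls toward the original threshold. Their persistence away from the pedestals rules out surface myosin binding.

The likeliest cause is slipping bead-actin links, especially with NEM-myosin. Drift in the actual trap separation is less likely. Compare camera images with the starting positions: slippage lets the beads move slightly farther apart, whereas converging traps do not.

1. Stop recording, turn feedback off and lift clear of the pedestal.
2. Increase the separation slowly to restore about 4 pN, then watch for a minute. The bursts should disappear.
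3. If tension decays again, replace the dumbbell. Check the zero-force readings and trap spacing with unconnected beads as you do so.
4. Record fresh covariance distributions and set thresholds for each dumbbell. Changing thresholds alone cannot rescue overlapping peaks.
5. If replacements fail increasingly quickly, load a fresh chamber, since glucose oxidase scavengers can acidify the buffer. For recurring slippage, use biotin-neutravidin links, and for trap drift, allow a longer warm-up.

Log resting force throughout, and retension when it falls by about a quarter. Exclude affected stretches of existing data by tension and peak separation, since discarding only short events would bias the lifetimes.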